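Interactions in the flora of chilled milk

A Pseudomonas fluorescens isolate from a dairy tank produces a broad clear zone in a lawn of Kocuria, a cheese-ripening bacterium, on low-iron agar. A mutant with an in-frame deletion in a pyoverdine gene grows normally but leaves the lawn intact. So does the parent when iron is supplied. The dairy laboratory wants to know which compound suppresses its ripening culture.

These results establish that inhibition needs the gene and low iron. They leave the compound open, because other products may depend on pyoverdine machinery or signalling. Added iron shuts down that same pathway and so gives no independent confirmation. Even complementation would confirm only the need for the gene. Of the four steps below, the first two matter most.

1. Test pyoverdine alone. Pass filtered supernatant over C18, wash with water, elute with 70% acetonitrile and remove the solvent. Check purity by HPLC, since other metabolites may come along. Apply doses spanning the isolate's own output to Kocuria on the original agar, with solvent and iron-saturated pyoverdine as controls.

2. Look for production without activity. Measure both in several low-iron media, such as glucose minimal medium and casamino acids, and check whether any inactive mutants still make pyoverdine. Compare extracts on one agar, because the medium can change the indicator's sensitivity. Abundant pyoverdine without a zone argues that it is insufficient.

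3. Trace the activity. Extract cells and supernatant from the active medium with ethyl acetate, saving the aqueous phase, which holds the pyoverdine. Run reversed-phase HPLC to 100% acetonitrile and hold there to recover very hydrophobic compounds. Assay every fraction, treating the mutant identically.

4. Delete other candidate pathways, such as lipopeptide synthesis. A zone that shrinks but persists suggests several contributors.

Name pyoverdine if it reproduces the inhibition at realistic concentrations and the activity purifies with it. Loss of activity after iron loading then supports iron sequestration. A slight effect does not account for a broad zone, and in that case the inhibitor should be reported as unidentified.

Siderophores often do inhibit by withholding iron. Evidence for a separate inhibitor tied to the pathway is thin, and its frequency is unknown, so let these tests decide for the dairy isolate.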